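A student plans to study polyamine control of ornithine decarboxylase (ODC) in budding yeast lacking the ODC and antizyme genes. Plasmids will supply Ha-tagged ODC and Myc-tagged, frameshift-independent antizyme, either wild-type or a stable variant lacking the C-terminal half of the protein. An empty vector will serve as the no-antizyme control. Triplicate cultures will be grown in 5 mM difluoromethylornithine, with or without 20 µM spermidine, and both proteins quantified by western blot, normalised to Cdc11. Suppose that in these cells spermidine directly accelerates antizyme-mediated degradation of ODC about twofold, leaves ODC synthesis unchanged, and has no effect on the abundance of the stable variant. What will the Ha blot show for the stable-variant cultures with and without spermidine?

Spermidine is assumed to accelerate degradation mediated by antizyme, so it can lower ODC only where antizyme is working. Antizyme binds ODC monomers, and formation of that heterodimer is what commits ODC to ubiquitin-independent destruction by the proteasome.

A stable variant is attractive because spermidine also protects wild-type antizyme from degradation. Holding antizyme abundance constant should separate a direct effect on ODC turnover from the effect of simply having more antizyme. But could the change that stabilises the variant also alter how it targets ODC? A few substitutions away from the binding surface might leave that function intact. Here, however, the entire C-terminal half is missing, and that removes much of the conserved fold that binds ODC. The remaining fragment may be plentiful on the Myc blot, but it is very unlikely to form a functional complex.

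There is then no antizyme-mediated degradation for spermidine to accelerate. The chromosomal antizyme gene is deleted, so nothing can substitute, and ODC synthesis is unchanged. Slow, antizyme-independent turnover will continue, as it does with the empty vector. The wild-type cultures should still show reduced ODC that falls further with spermidine, although any rise in antizyme will contribute to that fall.

To isolate the direct effect, the student needs a stable variant that retains the binding domain, and should confirm that it co-immunoprecipitates with ODC and lowers ODC relative to the empty vector. An unchanged signal with the truncated protein would say nothing against a direct action of spermidine.

**The stable-variant cultures should show strong Ha-ODC bands of about equal intensity with and without spermidine, matching the empty-vector control after normalisation to Cdc11. The twofold decrease will not appear.**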